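In budding yeast with intact ribosome-associated quality control, removing a stalling reporter's lysines allows CAT tailing, but does not guarantee visible aggregates. Lysine-free GFP stalled at twelve rare arginine codons gains tails, yet shows no aggregates on blots of plain extracts. A lysine-free Protein A ZZ domain stalled on a ribozyme-cleaved mRNA gives conspicuous smears at both the tail and aggregate positions, although this rests on limited evidence and gel migration alone. Simply stripping the lysines from your usual reporter can therefore leave no aggregates to measure.

Ltn1 normally ubiquitylates stalled chains on lysines, marking them for degradation. Rqc2 adds the alanine-threonine (CAT) tails, which drive aggregation. If you can delete LTN1, ordinary stalling reporters suffice.

Why the two lysine-free reporters differ is unknown. In non-stalling controls, lysine removal lowers GFP levels while Protein A looks similar, so GFP aggregates may be too scarce to detect. But the designs also differ in stall trigger and HA tag number, and either could be responsible. Swapping only the protein, even for one that stays abundant without lysines, is not established to work. Other proteins and organisms remain open cases.

One workable route is to copy the Protein A design whole. Use a ZZ domain with three N-terminal HA copies, change every lysine to arginine using yeast-preferred codons, and keep the junctions lysine-free. Follow it with a self-cleaving hammerhead ribozyme and in-frame GFP, with no intervening stop codon.

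Clear lysates gently, for example five minutes at 1,000 g, because aggregates pellet at 16,000 g. Boil in SDS and blot right up to the wells. Expect a tail smear just above the monomer position and a much slower aggregate smear, with no clear monomer band. A discrete full-length fusion from uncleaved mRNA is not an aggregate.

Whichever reporter you use, blot it beside its lysine-containing version and controls that stop before the stall signal, in wild-type and rqc2Δ cells. Include an ordinary stalling reporter in ltn1Δ cells as a positive control, and fix extraction or transfer if that shows no aggregates.

If you see only tails, try the Protein A design, or proteasome inhibition together with immunoprecipitation. That pairing reveals Rqc2- and stall-dependent aggregates of lysine-free GFP, using 75 µM MG132 for two hours in medium with 0.1% proline and 0.003% SDS. Inhibition alone does not make a lysine-containing reporter aggregate, but aggregates seen this way need not reflect uninhibited cells.

Rely on a reporter only once it shows, under your assay conditions, a smear near the wells that disappears without RQC2.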